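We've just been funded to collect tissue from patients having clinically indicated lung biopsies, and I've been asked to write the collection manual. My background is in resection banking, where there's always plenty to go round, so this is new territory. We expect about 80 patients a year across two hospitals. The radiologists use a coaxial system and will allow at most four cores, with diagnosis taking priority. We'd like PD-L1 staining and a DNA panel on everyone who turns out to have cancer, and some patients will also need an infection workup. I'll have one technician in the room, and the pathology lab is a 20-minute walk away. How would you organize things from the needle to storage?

I'd allocate cores at the bedside and fix most of them, since formalin serves both PD-L1 and DNA testing.

1. Confirm consent and infection risk beforehand.
2. Put cores one and two straight into separate pots of 10% neutral buffered formalin, for diagnosis and PD-L1.
3. Send core three fresh in sterile saline if infection is suspected, before the needle touches formalin. Otherwise, fix it for DNA.
4. Snap freeze core four in the room and store at −80°C, quarantined until diagnosis is final. Fix it instead if tissue is scant or TB is suspected.
5. Ask the radiologist to aspirate through the introducer before withdrawing. Keep some sterile for any microbiology and put the rest in formalin for a cell block, which can catch cancers the cores miss. Yield varies, so log it separately.
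6. Fix for 6 to 48 hours, embed separately, and cut spare sections upfront, because refacing wastes tissue.

Use identical kits and time logs at both hospitals, and arrange cover for Friday biopsies.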